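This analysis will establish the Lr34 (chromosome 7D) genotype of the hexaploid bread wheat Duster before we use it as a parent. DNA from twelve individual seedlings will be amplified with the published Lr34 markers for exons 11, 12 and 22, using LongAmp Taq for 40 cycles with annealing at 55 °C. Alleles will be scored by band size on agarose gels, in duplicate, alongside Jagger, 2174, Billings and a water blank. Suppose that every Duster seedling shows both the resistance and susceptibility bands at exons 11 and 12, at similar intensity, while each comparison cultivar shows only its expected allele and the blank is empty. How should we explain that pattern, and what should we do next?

The best explanation is that Duster carries at least two Lr34 copies, one of the resistance type and one of the susceptibility type, probably through a duplication.

Ordinary heterozygosity fits poorly because wheat self-pollinates. Even if every parent plant were heterozygous, only half the seedlings should be, making twelve out of twelve roughly a 1 in 4,000 event. Mixed seed would give differences between seedlings, and the empty blank and clean comparison lanes argue against contamination.

Could the extra band come from a related gene in the A or B genome? Jagger, 2174 and Billings have those genomes too, so it should appear in them as well. Each gives only its expected allele, and Duster's bands match the known alleles at two exons, so that explanation is very unlikely.

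We will provisionally record Duster as carrying both types, sequence cloned amplicons, and measure copy number by digital PCR. Selfed progeny should all retain both bands, and a cross to a single-allele cultivar will show whether the copies are inherited together on 7D.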